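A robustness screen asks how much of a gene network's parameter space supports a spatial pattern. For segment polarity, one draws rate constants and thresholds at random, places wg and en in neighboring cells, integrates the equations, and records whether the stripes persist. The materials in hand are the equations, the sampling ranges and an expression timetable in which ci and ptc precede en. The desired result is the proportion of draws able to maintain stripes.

A recorded success requires both that a stable pattern exists and that the starting point leads there. Thus:

P(success) = P(pattern exists) × P(reached | exists).

The starting point affects only the second factor. If ci and ptc products begin at zero, CN is briefly missing, WG can activate en out of place, and feedback preserves the mistake. The embryo's earlier expression gives CN a head start, so the simulation needs one as well.

Before en appears, EN and HH are absent. The vector x = (ci, CI, CN, ptc, PTC) then obeys a closed system, dx/dt = f(x; θ), for parameters θ. Approximating that early period as settled gives:

f(x*; θ) = 0.

Since x* depends on θ, solve again for every draw. Use root finding from multiple guesses, as trajectories can cycle. Assign x* outside the en stripe and zero within it, where EN represses ci. Seed each stripe's transcript and protein at 1, leaving the rest at zero.

Successes may rise severalfold, although that size rests on one model and a closer start also eases the task. Measure it by running each draw both ways.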